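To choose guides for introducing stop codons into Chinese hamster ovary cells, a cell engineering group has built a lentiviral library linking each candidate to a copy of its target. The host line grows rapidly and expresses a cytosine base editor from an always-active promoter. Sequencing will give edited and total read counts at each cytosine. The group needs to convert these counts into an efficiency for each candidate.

Reads sample the cells present at harvest. For one construct, let E and U be the numbers of edited and unedited cells. The edited fraction is f = E/(E + U).

Editing moves cells permanently from U to E, so with equal growth, f cannot systematically fall. This makes a long culture look attractive.

Now suppose active editor slows growth. Edited cells tend to have more activity, giving them an average growth rate disadvantage s. Once new editing is slow, the odds E/U shrink by about exp(−st) over a further time t. Population size does not appear in that factor, so extra coverage cannot help. Cultures may also differ in which cells take over.

Editing can indeed decline, and replicates diverge, from about three weeks, although this cause is unproven. The best harvests therefore lie after the rise and before any decline. Days 10–17 are a starting estimate from one human line, which the group must verify:

1. Infect at least two independent cultures at roughly 800 cells per construct. Harvest on days 10, 14 and 17, with additional samples on days 3, 6, 21 and 27.
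2. Retain guides having at least 100 reads in all compared samples.
3. Plot mean C-to-T editing at protospacer positions 4–8 against time. Correlate replicates at each position, and correlate days.
4. Select consecutive, agreeing days near peak editing. Drop later days once editing or agreement falls, but keep them if both hold.
5. Stable days estimate the same fraction, so their counts add. For each culture, guide and position, calculate f = Σ edited reads / Σ total reads. Each culture remains one replicate.
6. Before merging replicates, examine correlation and mean squared differences, since correlated values can still differ in size.
7. Recombination leaves only a fraction p of a guide's constructs correctly paired, so f = p × efficiency. Measure p by sequencing guides and targets together in an early sample, and report f/p.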